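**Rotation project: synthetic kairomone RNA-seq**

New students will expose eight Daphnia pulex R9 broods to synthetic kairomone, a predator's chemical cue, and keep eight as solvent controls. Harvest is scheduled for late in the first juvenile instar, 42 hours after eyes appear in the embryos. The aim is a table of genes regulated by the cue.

1. Prepare one library per brood. R9 splits into two expression groups at this age, and pooling hides them.
2. Color a principal component plot by treatment and by kkv and nvd1, which rise before molting. The groups probably reflect molt timing, and unevenly distributed treatments can fake a cue effect.
3. Where markers track the groups and treatments overlap, compare within a group and adjust for marker levels. This is a serviceable way to compare similar broods.
4. Hand in the uncorrected table too, because step 3 can delete real responses.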